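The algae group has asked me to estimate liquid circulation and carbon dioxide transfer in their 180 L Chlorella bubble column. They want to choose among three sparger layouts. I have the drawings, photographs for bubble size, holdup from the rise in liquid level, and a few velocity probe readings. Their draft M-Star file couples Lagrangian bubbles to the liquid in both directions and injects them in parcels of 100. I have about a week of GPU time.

First I'll make sure the third-law coupling exponent, n, is 1. A parcel of N bubbles delivers N^n times a single bubble's force, and M-Star has shipped with n = 0.5. If this file uses that value, the water receives a tenth of the proper push. Even parcels of 50 can lose about half the circulation.

I wouldn't spot that in kLa, since sluggish flow holds gas longer and props up the transfer area. Nor can I cheaply fix it with smaller parcels, because ten per parcel would still cost about a third of the velocity.

With the exponent settled, I'll take the smallest parcel my week allows, probably 50, as large ones bias kLa downward under full coupling. I'll reserve time for an N = 1 reference, shrinking the column for both runs if necessary, and compare time-averaged velocity, holdup and kLa one by one. Then I'll test against the probe and level readings.

At this size I expect to recover the reference velocities. Production scale could be unstable at n = 1, so I'll leave a note to check the free surface and look for gas fractions exceeding one.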